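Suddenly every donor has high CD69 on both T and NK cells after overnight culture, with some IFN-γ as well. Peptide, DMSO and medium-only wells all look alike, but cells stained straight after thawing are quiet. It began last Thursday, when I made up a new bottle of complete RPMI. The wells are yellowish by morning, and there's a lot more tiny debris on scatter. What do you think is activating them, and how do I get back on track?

Your new medium is most likely contaminated with bacteria. Overnight yellowing and tiny particles suggest growth, and microbial products make monocytes release cytokines that induce CD69 and IFN-γ in both T and NK cells. Endotoxin or a new serum lot could also activate them, but would explain the colour and debris less well.

Look at the wells at 400x today for rods, cocci or budding yeast. Incubate some suspect medium without cells at 37°C for 24 to 48 hours, and culture one donor overnight in suspect versus entirely fresh medium. Growth without cells confirms contamination, although antibiotics can mask it.

Take the bottle out of use and quarantine everything that went into it, since a supplement could be the source. Remake it from unopened RPMI and fresh supplements, ideally with your previous serum lot. Discard affected plates and clean the incubator, water bath and hood. Don't try rescuing the bottle by filtering, because endotoxin passes through.

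If fresh medium fixes things but nothing grows, add the old components back individually, starting with serum. If both media activate, check your thawing medium, nuclease and PBS.

Repeat the runs since Thursday, because background subtraction won't rescue them. You can return to valuable samples once a control donor has quiet unstimulated wells and a normal positive control.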